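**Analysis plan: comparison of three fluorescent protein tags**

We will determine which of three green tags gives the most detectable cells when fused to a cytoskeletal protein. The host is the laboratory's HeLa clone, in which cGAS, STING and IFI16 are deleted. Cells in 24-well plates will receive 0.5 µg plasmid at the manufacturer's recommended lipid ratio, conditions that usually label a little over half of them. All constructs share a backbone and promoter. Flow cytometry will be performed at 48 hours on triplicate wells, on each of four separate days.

The fraction of fluorescent cells reflects both DNA delivery and the cell's reaction to that DNA. In lines with strong DNA sensing, such as PC-3, a routine dose can overshoot the optimum, probably by inducing defenses against expression. Such lines warrant a steep downward DNA titration with unchanged lipid and no carrier. Our host lacks cGAS, STING and IFI16, so that rationale is absent. We will retain the standard dose and ratio and interpret the readings conventionally.

1. We will gate live singlets and set the positive threshold at the 99.9th percentile of each day's mock-transfected cells.
2. Percent positive will be the primary outcome. Median brightness among positives and viable count will be secondary outcomes.
3. Triplicates will be averaged, giving one value per construct per day.
4. Tags will be compared by analysis of variance with day as a block, reporting pairwise differences with Tukey-adjusted 95% confidence intervals.
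5. We will select the tag with the highest positive fraction and acceptable viability, using brightness to decide if the differences are unresolved.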